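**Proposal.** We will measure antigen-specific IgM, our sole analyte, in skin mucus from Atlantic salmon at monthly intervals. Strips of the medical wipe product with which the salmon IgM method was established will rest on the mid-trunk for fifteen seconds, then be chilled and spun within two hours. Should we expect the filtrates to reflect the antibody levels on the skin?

**Review.** Many readers will fear cumulative skin injury, but brief blotting is gentle enough for repeated sampling.

I paused instead over the contact between a dilute analyte and a supposedly inert material. Such materials can capture molecules unintentionally, much as DNA-coated beads meant to recognise lead pick up unrelated metals in dilute buffer. Salmon mucus is susceptible: wipes lose complement C5, gauze loses specific IgM, and cotton loses both, presumably through binding. Absorbents therefore have to suit the analyte, as judged against mucus spun without one.

A falsely low result, however, needs a material that retains the protein being measured. The applicants want only specific IgM, from salmon, and are using the very product known to preserve it. Any C5 left in the strip is irrelevant. I expect representative IgM readings, and recommend collecting on these wipes and assaying exactly as proposed.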